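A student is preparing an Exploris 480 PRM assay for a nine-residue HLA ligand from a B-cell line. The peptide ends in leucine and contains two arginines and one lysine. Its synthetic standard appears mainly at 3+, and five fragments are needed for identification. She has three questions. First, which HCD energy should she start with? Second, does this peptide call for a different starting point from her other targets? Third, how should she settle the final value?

Most people would start at or just under the default, around NCE 26 to 30, and that is the right answer to the first question.

The second answer is no. A much lower start is warranted when a precursor's charge exceeds its number of arginines, lysines and histidines, counted at any position and without the N-terminal amine. A proton is then left with no basic side chain to hold it, which probably makes cleavage easy. A short 3+ ion of that kind can peak in the mid-teens, well below its 2+ form, even when judged on its fifth strongest fragment.

This peptide, however, has three basic residues for three charges, so no proton is left over. Neither the 3+ charge alone nor the C-terminal leucine justifies halving the energy. She can proceed with the ordinary starting range.

The third answer is to check the standard in the routine way if she needs the best sensitivity, since composition gives only a first guess.

1. She infuses it alone or with peptides that occupy different isolation windows.
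2. She measures each charge state at NCE 4 through 42, two units apart, with five scans at each value in randomized order.
3. She keeps fragments spanning at least three residues and excludes precursor-derived ions.
4. She averages the replicates, orders the fragments by intensity at every energy, and finds where the fifth is highest in absolute terms. The precursor need not be used up.
5. She verifies a fall on each side and divides that intensity by the fifth-ranked intensity at 30. A clear benefit means a ratio of at least 1.5 and p below 0.05 in a one-sided Welch's test. Without one, staying at 30 is reasonable.
6. She confirms by LC-MS that 3+ dominates and stores reference spectra at the final setting, which she would recheck on any other instrument.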